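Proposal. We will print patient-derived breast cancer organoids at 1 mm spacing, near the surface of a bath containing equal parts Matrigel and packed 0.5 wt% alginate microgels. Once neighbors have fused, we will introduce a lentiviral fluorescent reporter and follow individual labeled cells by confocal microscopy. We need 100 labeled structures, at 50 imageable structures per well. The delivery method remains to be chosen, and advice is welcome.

Review. Before choosing, notice that the obstacle is a compound material whose permeability you may be tempted to infer. Knowing that two substances each hinder passage does not tell you what their mixture does, particularly when one is present in an unusual form.

Your alginate is dilute and particulate, so textbook values for bulk gels are a poor guide, as is experience with Matrigel domes. Both would steer you toward laborious microinjection, or toward recovering the structures and ruining the array.

I recommend simply putting vector in the medium. Your formulation largely lifts Matrigel's barrier, taking organoid labeling from almost none to nearly 90%. The vector probably gets in more readily, but please don't claim a pore-size mechanism, which hasn't been shown. Keep the 1:1 ratio and 0.5 wt% alginate, since adding more alters the mechanics. Budget three wells, assuming a positive fraction of 0.8. Because fused structures may differ from single organoids, propose a dose and exposure pilot with pure Matrigel, suspension-transduced and vector-free controls, and revise the well count from it.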